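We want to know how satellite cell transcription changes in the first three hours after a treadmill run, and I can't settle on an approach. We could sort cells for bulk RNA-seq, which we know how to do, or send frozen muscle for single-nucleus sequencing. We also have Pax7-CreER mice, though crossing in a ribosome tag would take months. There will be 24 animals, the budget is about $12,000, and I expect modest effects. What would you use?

I'd use bulk RNA-seq on sorted cells, but fix the muscle before digestion, since dissociation would otherwise swamp a modest exercise response. Pilot cold 0.5% paraformaldehyde with an extraction that reverses crosslinks, checking yield and RNA quality.

Use six mice each for sedentary controls and 0, 1 and 3 hours after running, balancing batches and time of day. Low-input libraries at about 30 million reads each should fit your budget.

- Single-nucleus sequencing is better if other cell types matter too, but satellite cells are only a few percent of nuclei, and 24 libraries would probably exceed $12,000.
- Ribosome tagging is worth the wait if fixation fails, though it measures ribosome-associated RNA.

Freeze one muscle per mouse to confirm hits by RNAscope with Pax7.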